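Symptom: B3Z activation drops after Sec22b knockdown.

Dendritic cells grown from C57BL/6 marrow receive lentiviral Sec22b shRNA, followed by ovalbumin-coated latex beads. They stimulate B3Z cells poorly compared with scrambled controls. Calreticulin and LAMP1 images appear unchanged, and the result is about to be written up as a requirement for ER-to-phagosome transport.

Before assigning a mechanism, co-stain Sec22b with IRAP and syntaxin 6. Their storage endosomes can almost disappear despite normal ER and lysosomes, and IRAP deficiency alone accelerates phagosome maturation and compromises cross-presentation.

Take identically acquired, unsaturated stacks of at least ten planes, and plot both markers' mean intensities against Sec22b cell by cell. If both fall with Sec22b, measure maturation and phagosomal calnexin separately. If neither falls, this confounder is unlikely.

The evidence involves one hairpin and does not establish causation, so confirm with shRNA-resistant rescue or knockout.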